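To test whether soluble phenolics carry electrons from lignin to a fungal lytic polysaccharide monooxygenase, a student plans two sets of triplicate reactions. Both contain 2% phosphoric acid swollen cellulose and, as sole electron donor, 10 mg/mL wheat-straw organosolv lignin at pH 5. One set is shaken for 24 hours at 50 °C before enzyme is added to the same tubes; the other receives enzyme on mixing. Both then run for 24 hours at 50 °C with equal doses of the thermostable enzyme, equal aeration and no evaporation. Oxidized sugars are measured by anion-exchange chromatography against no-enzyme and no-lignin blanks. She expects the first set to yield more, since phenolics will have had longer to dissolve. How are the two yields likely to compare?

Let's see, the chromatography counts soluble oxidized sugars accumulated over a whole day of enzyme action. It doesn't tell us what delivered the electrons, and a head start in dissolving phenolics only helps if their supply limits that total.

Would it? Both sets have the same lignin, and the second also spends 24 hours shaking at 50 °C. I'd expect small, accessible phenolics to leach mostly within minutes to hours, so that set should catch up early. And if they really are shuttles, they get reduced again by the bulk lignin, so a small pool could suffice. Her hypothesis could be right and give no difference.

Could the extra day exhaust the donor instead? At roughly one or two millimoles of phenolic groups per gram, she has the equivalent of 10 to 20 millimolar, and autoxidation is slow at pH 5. But I'm counting every phenolic group there, when I need to know whether the few the enzyme can use will survive the wait. Those should be the small, easily oxidized ones, just the kind that warm, aerated buffer would remove first. And I've only assumed that the solid regenerates them. If it does so poorly, or they couple into larger products, she could lose much of her working supply while the total barely moves. There's no other reductant to fall back on, and the cellulose might also change during a day spent with lignin.

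That makes a loss plausible, though I can't get from the chemistry to whether it happens. What's been found experimentally is that such a warm hold can reduce the product, even with everything left in the tube. The record is slim, labs disagree, and the cause hasn't been settled.

So I'd bet on no gain from preincubation and quite possibly a lower yield, and I'd make mixing everything fresh her default. Her triplicates already provide the check: subtract the blanks and see whether the held tubes fall below the fresh ones by more than the replicate scatter. If they do, she has learned that the hold costs activity, and soluble phenolics could still be carrying the electrons.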